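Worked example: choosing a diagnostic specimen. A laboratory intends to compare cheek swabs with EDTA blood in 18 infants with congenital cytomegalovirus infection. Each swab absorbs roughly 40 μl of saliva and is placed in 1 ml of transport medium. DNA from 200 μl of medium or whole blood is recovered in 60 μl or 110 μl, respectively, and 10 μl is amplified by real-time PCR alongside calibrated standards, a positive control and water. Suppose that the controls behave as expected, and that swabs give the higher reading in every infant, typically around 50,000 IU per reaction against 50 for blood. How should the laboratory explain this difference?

The obvious reading is that these infants have far more viral DNA in their saliva than in their blood. However, the readings are per reaction, and the blood DNA was eluted in a larger volume. Could that extra dilution explain the gap?

The elution volumes differ by 110/60, or about 1.8-fold, whereas the readings differ by 1,000-fold. Each swab reaction represents about 33 μl of medium, giving 1.5 million IU/ml. Each blood reaction represents about 18 μl of blood, giving 2,750 IU/ml. Correcting for elution therefore leaves a difference of about 550-fold. Moreover, the saliva was diluted roughly 26-fold when the swab entered the medium, so its original concentration was roughly 40 million IU/ml, on the order of 10,000 times that in blood.

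The difference is biological. Cytomegalovirus replicates in salivary gland epithelium, and congenitally infected infants shed it abundantly into the mouth while carrying comparatively little in blood. The cheek swab is the better of the two specimens for detecting infection.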